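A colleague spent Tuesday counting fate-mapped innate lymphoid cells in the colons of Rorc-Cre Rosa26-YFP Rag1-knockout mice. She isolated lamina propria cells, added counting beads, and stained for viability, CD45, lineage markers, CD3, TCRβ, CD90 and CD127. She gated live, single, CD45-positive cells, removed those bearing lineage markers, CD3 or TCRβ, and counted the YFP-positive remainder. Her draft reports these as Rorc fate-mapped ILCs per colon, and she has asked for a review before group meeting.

Start with the genotype, because whether the animals have T cells decides how this gate should be read. These mice lack RAG1, so they cannot rearrange antigen receptor genes and have no mature T cells. Her gate is appropriate, and the counts can be presented as drafted.

The concern would arise in reporter mice with a normal T cell compartment. There, αβ T cells are also fate-labelled, and those that lower CD3 and TCRβ together can account for something like 40 to 80 percent of the supposed ILCs. One would then stain CD5, ideally on a separate detector, and exclude the positive cells before naming the population. In her animals the source of that contamination is missing, so adding CD5 or repeating the experiment is unnecessary, and no correction factor applies.

She should calculate cells per colon from the beads as usual and state the genotype in the legend. Her label, "fate-mapped ILCs," is also right, since YFP records past as well as present expression. She would need RORγt staining only to claim that they are current ILC3s.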